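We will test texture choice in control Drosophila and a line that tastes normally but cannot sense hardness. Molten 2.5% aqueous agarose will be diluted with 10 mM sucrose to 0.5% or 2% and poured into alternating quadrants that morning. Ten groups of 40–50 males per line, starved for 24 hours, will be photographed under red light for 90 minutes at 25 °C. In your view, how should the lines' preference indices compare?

A line that cannot sense hardness should be indifferent only if the quadrants differ in nothing else, and here the dilution also changes their sweetness. The 0.5% gel is one part agarose stock to four parts sucrose solution, giving 8 mM sucrose. The 2% gel is four parts stock to one part sucrose solution, giving 2 mM. Starved flies can readily distinguish this fourfold difference. Diffusion will not erase it, since sucrose travels only a few millimetres in several hours and the quadrants are centimetres across.

Controls will therefore be drawn to the soft quadrants by both texture and sugar, while the hardness-insensitive line will be drawn there by sugar alone. That could wrongly suggest that its texture sensing is intact. To isolate texture, make both gels with the same final sucrose concentration, which should bring that line's index close to zero.

As written, expect both lines to prefer the 0.5% quadrants, with the controls perhaps somewhat higher and the gap between the lines reduced or even undetectable.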